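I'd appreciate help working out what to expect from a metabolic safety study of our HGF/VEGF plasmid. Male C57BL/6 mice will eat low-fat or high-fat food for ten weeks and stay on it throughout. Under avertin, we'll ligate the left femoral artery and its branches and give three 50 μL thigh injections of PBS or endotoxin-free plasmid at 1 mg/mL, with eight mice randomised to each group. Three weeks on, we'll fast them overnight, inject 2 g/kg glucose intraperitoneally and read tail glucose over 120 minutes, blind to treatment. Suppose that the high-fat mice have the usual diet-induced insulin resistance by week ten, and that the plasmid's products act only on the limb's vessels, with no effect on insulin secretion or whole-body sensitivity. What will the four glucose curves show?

By the time of the test, the high-fat mice will have had thirteen weeks on their diet. They should be heavier and unable to secrete enough insulin to make up for their resistance, so they will clear glucose slowly. Dosing by body weight adds to the separation, since they receive more glucose for a fairly similar lean mass.

The one route by which a purely vascular effect might reach the curves is through the leg. Muscle takes up much of a glucose load, so could better perfusion improve clearance in the plasmid groups? That would require the affected muscle to account for a large share of disposal and to differ greatly in uptake between treatments. One hindlimb holds only a modest fraction of the body's muscle, and C57BL/6 mice form collaterals well, so even the PBS animals should have recovered much of their resting flow by three weeks. The remaining difference would amount, at a rough estimate, to a few percent of total disposal at most, well within the scatter for eight mice. The acute effects of avertin and surgery, shared by all groups, will have passed.

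You should therefore see two pairs of curves, separated by diet. As rough figures, both low-fat groups will start at 70–110 mg/dL, peak around 250–350 mg/dL at 15–30 minutes, and come most of the way back to baseline by 120 minutes. Both high-fat groups will start at 110–160 mg/dL, peak around 400–550 mg/dL at 30–60 minutes, and remain clearly elevated at two hours, with a substantially larger area under the curve. Within each diet, the plasmid and PBS curves will overlap within error.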